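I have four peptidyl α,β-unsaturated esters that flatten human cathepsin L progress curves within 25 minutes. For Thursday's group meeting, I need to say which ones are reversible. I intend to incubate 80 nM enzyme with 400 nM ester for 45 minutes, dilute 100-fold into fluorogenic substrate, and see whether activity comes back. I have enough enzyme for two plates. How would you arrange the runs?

Progress curves flatten once enzyme is occupied, whether or not a bond has formed. Your esters may need hours longer to become irreversible, so dilution at 45 minutes could make them look reversible.

Preincubate one set for 1 hour and another for 12 hours. Give each an equally aged vehicle control, because cathepsin L decays on standing. After dilution, divide each final rate by its control's rate. Substantial, stable recovery supports reversibility over that period. Recovery falling towards zero provisionally indicates slow irreversible inactivation, while negligible recovery at both times supports irreversibility on that timescale.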